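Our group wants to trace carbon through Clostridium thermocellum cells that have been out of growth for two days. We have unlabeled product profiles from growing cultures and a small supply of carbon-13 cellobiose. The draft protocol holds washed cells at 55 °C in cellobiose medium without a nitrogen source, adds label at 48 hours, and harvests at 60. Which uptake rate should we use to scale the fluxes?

The usual choice is average sugar uptake in nitrogen-free medium, but that medium lets fermentation stall after about 24 hours. Your label could reach nearly idle cells. The cause may be that enzymes making pyruvate need ammonium, although this is unproven.

Stop growth through sulfur supply while retaining normal urea. Leave out sodium sulfate, use chlorides for other bulk sulfates, and bring cysteine down to 0.01 g/L. Deoxygenate thoroughly, without adding sulfide. Cells washed anaerobically and set to OD600 0.6 to 0.7 should double about once. Count your two days from when they level off.

Scale fluxes to the labeling window alone, because rates decline steeply at 55 °C, and more gently at 45 to 50 °C. Using molar concentration changes within that window, calculate (cellobiose consumed − 0.5 × glucose released)/(biomass concentration × 12 hours).

Rehearse without label, since the recipe is not optimized and both sugar and activity must last to harvest. Include complete-medium and sugar-free controls, the latter for glycogen-derived products. Expect substantial lactate, and report the map as that of sulfur-limited cells.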